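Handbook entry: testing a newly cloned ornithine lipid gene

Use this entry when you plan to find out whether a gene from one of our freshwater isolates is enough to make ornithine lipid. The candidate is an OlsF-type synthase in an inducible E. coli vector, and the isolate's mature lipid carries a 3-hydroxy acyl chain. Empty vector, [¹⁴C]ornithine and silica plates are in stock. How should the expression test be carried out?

A hasty reading could credit the gene with a spot that the host makes anyway, so the main precaution is a matched control. False negatives in cells are a concern for GH3-like enzymes that use free fatty acids, which can need supplemented lysate to reveal their activity. This candidate is OlsF-type, and living E. coli is an appropriate screen for that family.

1. Grow the expression and empty-vector strains in the same medium, so that their background lipids are comparable.
2. Induce both and add equal amounts of [¹⁴C]ornithine, which labels any ornithine lipid formed.
3. Harvest equal amounts of cells, so that loading differences do not mimic a result.
4. Extract by the Bligh–Dyer method and keep the organic phase, leaving most free ornithine behind.
5. Separate the extracts by thin-layer chromatography and image the label, looking for a spot absent from the control.
6. Analyse an unlabelled culture by LC-MS, because migration alone does not establish identity.

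If ornithine lipid appears only with the gene, accept the activity and continue working in cells.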